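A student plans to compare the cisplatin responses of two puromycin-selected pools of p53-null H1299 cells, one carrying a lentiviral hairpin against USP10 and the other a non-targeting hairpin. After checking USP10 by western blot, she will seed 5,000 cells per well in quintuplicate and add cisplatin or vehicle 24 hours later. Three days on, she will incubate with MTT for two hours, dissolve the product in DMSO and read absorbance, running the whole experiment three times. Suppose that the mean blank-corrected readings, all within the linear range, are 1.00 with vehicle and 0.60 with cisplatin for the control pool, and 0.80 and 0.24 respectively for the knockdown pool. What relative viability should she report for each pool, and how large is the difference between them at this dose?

She should report 60% relative viability for the control pool and 30% for the knockdown pool. The knockdown pool is 30 percentage points lower, retaining half the relative viability of the control at this dose.

Each pool is normalised to its own vehicle wells, giving 0.60/1.00 = 0.60 and 0.24/0.80 = 0.30. This accounts for the knockdown pool's 20% lower signal without drug. Dividing 0.24 by the control pool's vehicle reading would mix that baseline difference into the cisplatin response. Because the readings are blank-corrected and within the linear range, the ratios can be used directly.

Could the hairpin also be silencing other genes? That would bear on why the pools differ, and a second hairpin or a rescue would be needed to assign the effect specifically to USP10. It would not alter either percentage, however, and her comparison is between these two pools. She should calculate the ratios within each of the three experiments and report their mean and standard deviation, treating the quintuplicate wells as technical replicates.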